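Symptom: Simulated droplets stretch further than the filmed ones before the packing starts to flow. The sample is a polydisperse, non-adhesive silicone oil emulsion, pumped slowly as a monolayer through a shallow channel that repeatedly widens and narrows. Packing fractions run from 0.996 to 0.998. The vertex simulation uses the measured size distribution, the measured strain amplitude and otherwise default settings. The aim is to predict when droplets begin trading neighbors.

Measure the exchange cutoff from your movies. For many disappearing contacts, record the distance between junction centers just as rapid collapse starts, and check it at other frame and shear rates.

The customary cutoff, ℓ = α√((1−φ)/ρ) with α = 2 and ρ droplets per area, waits for junctions to touch. Even non-adhesive contacts can snap shut with about a junction width of flat interface left. You may need roughly double that α, although support is limited to one emulsion system.

Cross-check against yielding:

1. Measure packing fraction φ at the equatorial plane in every movie.
2. Triangulate droplet centers. Assign each triangle a tensor Q along its long axis, with magnitude ln(aspect ratio)/2, and average by area.
3. Calculate f = ⟨dQxx/dt⟩/⟨Vxx⟩, following the flow. Vxx is the pure shear rate, and brackets denote time averages.
4. Fit f = 1 − 0.5 exp[(q−Q*)/λ], with q = sign(Vxx)Qxx, for yield elongation Q* and width λ.
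5. Adjust α until quasistatic simulations reproduce Q*(φ), then compare with the imaged cutoff.

If ℓ√ρ exceeds about 0.3, rely on imaging. If shear outpaces droplet relaxation, slow the pump before fitting.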